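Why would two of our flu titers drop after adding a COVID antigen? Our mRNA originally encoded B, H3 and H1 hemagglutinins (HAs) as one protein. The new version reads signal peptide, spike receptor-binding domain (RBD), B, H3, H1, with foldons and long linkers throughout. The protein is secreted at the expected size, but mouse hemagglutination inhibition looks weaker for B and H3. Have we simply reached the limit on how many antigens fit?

This pattern can arise when another domain precedes influenza B HA in a fusion. The B response falls, sometimes taking its neighbor's with it, despite foldons and long linkers. A correctly sized band does not rule this out.

Before dropping an antigen, rebuild the chain as signal peptide, B, H3, H1, RBD, keeping the foldons. Repeating them is fine, but it does not free you to shuffle antigens. The supporting mouse evidence is slim, so test the rebuild beside your original and measure inhibition against all three strains.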